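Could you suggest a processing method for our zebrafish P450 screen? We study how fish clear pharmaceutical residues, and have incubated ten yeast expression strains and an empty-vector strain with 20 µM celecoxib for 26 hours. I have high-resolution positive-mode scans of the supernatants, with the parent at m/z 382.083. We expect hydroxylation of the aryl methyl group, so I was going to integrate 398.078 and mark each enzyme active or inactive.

Add m/z 412.057, the carboxylic acid, before scoring anything, and include the aldehyde at 396.062. Your expected product is a primary alcohol, and 26 hours may be enough for all of it to oxidize further. Although yeast reduces aldehydes readily, the acid acts as a sink. I can't predict which product will prevail with your enzymes, so give alcohol and acid equal attention.

Overlay each trace with the empty-vector sample, including minor peaks, and verify anything above background against a standard or by MS/MS. A strain yielding only P450-dependent acid should be scored as active. To clarify the route, sample a fresh culture at 1, 3 and 6 hours, and separately give hydroxycelecoxib to control yeast to see whether the host makes the acid.

Mark the remaining strains as unresolved until you have tested their microsomes. Check them on an easy substrate too, but remember that cells can pass that check and still miss another activity. Microsomes have false negatives of their own, so where the formats conflict, equalize the doses and measure celecoxib uptake.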